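When you map a species difference in mate preference by adding single donor chromosome segments to males, a line can have a shifted preference and still reject donor females. Screening only with pure-species females can then miss it. This happens in Drosophila hybrid males carrying a simulans X plus a Y-linked piece of the melanogaster X. They do not court melanogaster females (strain DGRP-380), but some court F1 hybrid females (melanogaster LHM × simulans Lhr), and an occasional line can court F1 females more often than simulans females.

One possible explanation is that rejection rests on several partly redundant cues that are intermediate in F1 females. Another is that the females' different melanogaster source strains matter. In this system, start with that F1 cross before varying it.

1. Pilot segment-free males and a few carrier lines with donor, F1 and recipient-species females on the same days, taking donor females from the F1's parent strain. Look for donor courtship near zero and intermediate F1 courtship.

2. Confirm that the substitute target tracks the species difference. Males with the whole donor chromosome should favor F1 over recipient females, and segment-free males should do the opposite.

3. Screen every line with both F1 and recipient females. Compare the fractions courting within each line, looking for a reversed ranking that survives correction for multiple tests. These Drosophila carriers average less than half the courtship frequency of duplication-free hybrids toward simulans females, so ordinary lines can look shifted against that control. The drop belongs to the whole carrier genotype, which also differs in eye marker, Y chromosome and stock background.

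4. Treat a reversal as a property of the line until independent, overlapping segments confirm it, since stock background could be responsible. Even a nearly identical segment can fail to give a clear reversal. That leaves the hit unresolved, as low courtship reduces statistical power.

This pattern holds for one marked X-duplication panel in single-female assays. Check first before carrying it over to other female strains, other duplications, choice assays or other species pairs.

Pure-species females are still enough to measure the difference between the parent species, and can reveal the effect of swapping the whole X.

Let the pilot decide. If pilot males court donor females appreciably, keep those females. If they court neither donor nor F1 females, the pilot is inconclusive, since it may include no shifted line. If they reject donor females but sometimes court F1 females, screen with F1 and recipient females and compare the two within each line.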